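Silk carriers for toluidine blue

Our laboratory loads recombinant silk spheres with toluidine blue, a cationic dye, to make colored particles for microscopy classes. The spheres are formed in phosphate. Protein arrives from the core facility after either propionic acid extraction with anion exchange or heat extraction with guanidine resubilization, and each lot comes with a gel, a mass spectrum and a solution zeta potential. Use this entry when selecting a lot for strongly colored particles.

Select lots by testing finished spheres. The supplied zeta potential can rank them backward, since acid-purified silk can be less negative when dissolved and roughly twice as negative when assembled. Doxorubicin loading can rise by half or more. Support for this is limited, and hydrophobic binding probably contributes too, so toluidine blue needs its own test.

1. Record circular dichroism spectra of both stocks at about 1 mg/ml. Concentrations must match because dilution increases disorder. Look for extra beta-sheet now, as finished spheres can conceal that difference.

2. Combine one volume of each stock with ten of 2 M potassium phosphate, pH 8, in the same session so that handling is comparable. Diluting the silk makes smaller spheres but should not be relied on to even out charge.

3. Measure the spheres' zeta potential in 10 mM NaCl and obtain electron micrographs. This is the charge reading that matters, because it describes the surface the dye meets. Provisionally favor the more negative, porous lot.

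4. Soak 1 mg of spheres overnight in 1 ml of 25 µg/ml aqueous dye, then pellet them. Calculate loading as (initial concentration − supernatant concentration) × volume / sphere mass. This value decides the selection.

5. Run net-neutral rhodamine B in parallel. A gain for toluidine blue alone implicates charge, whereas a gain for both could reflect surface area.

6. Use a winning acid lot without further treatment, to preserve its advantage. If the class needs smaller, smooth particles, precipitate the stock with 20% ammonium sulfate, dissolve the pellet in 6 M guanidine thiocyanate, and dialyze against 10 mM Tris, pH 7.5.

7. Repeat steps 2 to 5 after any such treatment. Lots processed this way should give similar size and texture, but whether their charge and loading also converge is unknown.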